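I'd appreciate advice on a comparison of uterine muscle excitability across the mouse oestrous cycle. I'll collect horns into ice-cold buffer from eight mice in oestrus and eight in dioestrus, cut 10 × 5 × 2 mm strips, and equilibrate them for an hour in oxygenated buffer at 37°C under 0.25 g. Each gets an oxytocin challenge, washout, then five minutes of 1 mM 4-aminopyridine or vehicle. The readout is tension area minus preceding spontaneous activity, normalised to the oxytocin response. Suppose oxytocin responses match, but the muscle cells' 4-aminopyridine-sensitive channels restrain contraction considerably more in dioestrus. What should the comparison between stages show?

Reading a strip's response as a property of its muscle assumes that other cells contribute little, so I would first consider nerves. 4-Aminopyridine enhances transmitter release, which matters greatly in preparations such as vas deferens or gut, where nerves drive contraction. Your strips will retain terminals, but uterine rhythm is myogenic, there is no comparable intrinsic plexus, and you are not stimulating the severed axons. To mislead you, spontaneous release would have to rival a considerable direct effect and differ between stages. That is unlikely, although tetrodotoxin in a few strips would test for a contribution from nerve firing.

Organ bath methods also work best with thin, well-oxygenated muscle, whereas your nominal 2 mm strips probably include endometrium and may be more swollen in oestrus. A poorly oxygenated core could reduce force, but the muscle lies towards the outer surface, and matching oxytocin responses argue against a large stage-specific impairment. They also mean that your normalisation will not manufacture a difference.

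You should therefore see a larger baseline-subtracted, oxytocin-normalised response to 4-aminopyridine in dioestrus, with a smaller increase in oestrus and little change with vehicle. Blocking the channels releases more contraction where they were restraining more. Let the oxytocin effect subside before recording the baseline, and interpret the result as greater functional restraint by 4-aminopyridine-sensitive channels in dioestrus, which need not mean greater channel expression.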